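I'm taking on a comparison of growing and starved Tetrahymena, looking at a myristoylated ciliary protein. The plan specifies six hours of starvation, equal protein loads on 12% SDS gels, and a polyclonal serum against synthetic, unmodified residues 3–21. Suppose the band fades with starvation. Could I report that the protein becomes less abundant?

I'd be relying on one small recognition site to count a molecule with alternative forms. When a nearby addition obstructs such a site, conversion looks like disappearance. Zebrafish egg sugars do this: an extra galactose stops an enzyme from removing a neighbouring fucose, though the fucose is still there. My addition is myristate, and a fading band might reflect only a shrinking unmodified pool.

Sera against bare N-terminal peptides can be nearly blind to the myristoylated form, and neither SDS nor leaving Gly2 out guarantees otherwise. With just one antiserum as precedent, I can't assume ours is. I'll express the protein with and without N-myristoyltransferase, verify the 210 Da difference, and compare dilutions using our serum and an antibody to a distant epitope. If ours discriminates, I'll measure abundance with the distant antibody.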